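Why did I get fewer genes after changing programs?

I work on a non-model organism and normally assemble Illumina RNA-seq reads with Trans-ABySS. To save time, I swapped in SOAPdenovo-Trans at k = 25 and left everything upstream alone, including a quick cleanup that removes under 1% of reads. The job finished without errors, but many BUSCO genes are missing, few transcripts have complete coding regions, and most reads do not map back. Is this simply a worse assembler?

You cannot tell yet, because the trimming needed to change along with the assembler. Trans-ABySS and Trinity tend to do slightly better on barely trimmed reads. Give those reads to SOAPdenovo-Trans at k = 25 and BUSCO recovery can drop to around half of what stricter preparation allows. The suspected cause is leftover errors or adapters tangling the graph. Your three symptoms fit, and raised GC content would be a further reason to check for adapters.

Redo the preparation from the raw files. Use Rcorrector first, and then Trimmomatic with ILLUMINACLIP for your adapters, SLIDINGWINDOW:4:15 and MINLEN:30. You may throw away close to 25% of the reads and still get many more genes. Q15 has not been shown to be the ideal cutoff, so reassemble at the same k and see whether your three measures improve.

Next, try k = 21 and a multiple k-mer run, checking the latter for reduced contiguity and accuracy. With strictly filtered input, these can reach or pass Trinity's completeness. Rankings vary, so compare them with Trinity and your usual Trans-ABySS on the same libraries.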